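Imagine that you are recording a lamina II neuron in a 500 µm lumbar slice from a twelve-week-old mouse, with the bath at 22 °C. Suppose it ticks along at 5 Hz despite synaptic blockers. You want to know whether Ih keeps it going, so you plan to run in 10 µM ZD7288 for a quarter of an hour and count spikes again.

That quarter of an hour is what should catch your eye. In this tissue, under these conditions, ZD7288 can take well over an hour to shut down nearly all of Ih. Continued firing at 15 minutes cannot show independence from a current that is still flowing. Silence after a longer wait would support dependence, though it wouldn't prove it. So keep the synaptic blockers on, give the drug 90 minutes, and count spontaneous spikes during the last five. If our 5 Hz neuron is down to 1 Hz or less, score it as inhibited.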